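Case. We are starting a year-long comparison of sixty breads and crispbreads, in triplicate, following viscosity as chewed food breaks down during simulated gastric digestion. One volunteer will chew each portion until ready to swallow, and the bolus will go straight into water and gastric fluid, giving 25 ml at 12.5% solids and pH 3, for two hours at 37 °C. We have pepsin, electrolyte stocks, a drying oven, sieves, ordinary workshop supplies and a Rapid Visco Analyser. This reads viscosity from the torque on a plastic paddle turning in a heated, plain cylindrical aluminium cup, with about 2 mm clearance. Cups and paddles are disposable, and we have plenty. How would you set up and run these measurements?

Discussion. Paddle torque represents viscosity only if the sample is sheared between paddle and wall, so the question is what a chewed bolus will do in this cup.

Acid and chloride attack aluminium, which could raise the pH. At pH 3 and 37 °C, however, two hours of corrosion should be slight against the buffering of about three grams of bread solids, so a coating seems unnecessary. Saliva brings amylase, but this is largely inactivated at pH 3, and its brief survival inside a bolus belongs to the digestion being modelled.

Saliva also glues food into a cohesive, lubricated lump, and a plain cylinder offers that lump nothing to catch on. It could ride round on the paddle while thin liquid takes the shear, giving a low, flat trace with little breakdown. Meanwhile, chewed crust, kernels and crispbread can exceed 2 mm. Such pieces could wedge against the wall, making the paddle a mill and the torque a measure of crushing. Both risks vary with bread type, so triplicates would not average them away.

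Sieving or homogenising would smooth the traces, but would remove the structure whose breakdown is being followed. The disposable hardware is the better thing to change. Should the gap become wider or narrower? A lump comes apart when one side is held while the other is pushed. Trimming the paddle would ease wedging, but would probably let soft lumps circulate untouched. Thin ribs on the wall, close to a full-sized paddle, would instead hold them at every pass. Chewed, soaking fragments should mostly yield when caught, giving brief spikes that can be read separately from the baseline. The time at which those spikes cease would even give a rough record of disintegration.

I would therefore keep the standard paddle and fix three vertical plastic strips, about 1 mm thick, evenly around each cup, leaving roughly 1 mm of clearance. Geometry alone cannot guarantee that this suffices, so first try a doughy bread and your hardest kernel product. Open the cups to confirm that no lump is riding or jammed, and check that the strips stay attached in warm acid.

Then hold that geometry constant and run intact boluses in random order, at 12.5% solids by oven dry weight, with pepsin at pH 3, 37 °C and about 120 rpm. Log the unsmoothed trace every second for two hours. Baffles alter the factory calibration, so report the baseline as comparative apparent viscosity.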